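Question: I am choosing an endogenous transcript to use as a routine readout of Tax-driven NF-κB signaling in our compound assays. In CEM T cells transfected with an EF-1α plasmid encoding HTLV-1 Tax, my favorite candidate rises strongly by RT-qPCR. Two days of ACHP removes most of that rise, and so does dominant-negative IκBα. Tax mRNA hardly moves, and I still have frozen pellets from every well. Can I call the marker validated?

Best answer: Not yet. Thaw those pellets and blot for Tax within the linear range. In T cells, NF-κB activity helps keep Tax protein stable, so both treatments can deplete it despite EF-1α and steady mRNA. A transcript that Tax induces by an unrelated route could pass both your tests. An NF-κB-defective Tax mutant would not settle it, since those can be unstable too.

If the bands are equal, your interpretation stands. If Tax has dropped, repeat the experiment alongside untreated cells given decreasing amounts of Tax plasmid, topped up to constant DNA with empty vector. Plot your marker's fold change against measured Tax protein, and read off the value expected at each treated sample's Tax level.

Then calculate (observed fold change − 1)/(expected fold change − 1). A result near one means your marker might just be tracking Tax abundance. A result well below one supports a further NF-κB requirement. If the expected induction is barely above baseline, you cannot tell.

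Labs disagree about this depletion, so let your own blot decide whether it matters.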